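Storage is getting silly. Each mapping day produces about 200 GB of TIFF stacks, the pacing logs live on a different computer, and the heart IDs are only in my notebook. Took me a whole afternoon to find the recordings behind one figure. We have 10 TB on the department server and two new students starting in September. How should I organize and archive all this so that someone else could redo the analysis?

Give every heart a unique ID, such as 20250612_H01, and one folder holding its stacks, pacing logs and a scan of the notebook page. Keep a shared spreadsheet with one row per recording, listing ID, treatment, frame rate, pacing protocol and path. Synchronize the computers' clocks and copy the logs automatically each night.

Make raw data read-only, save results separately, and keep code in Git, with one script per figure naming its recordings.

Your 10 TB holds only 50 mapping days, so compress losslessly and request institutional archive space now. Keep two copies in different places, verified by checksum, before clearing anything.

Start with new experiments and backfill only what you are publishing. In September, have each student rebuild a figure from your README, then fix whatever stops them.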